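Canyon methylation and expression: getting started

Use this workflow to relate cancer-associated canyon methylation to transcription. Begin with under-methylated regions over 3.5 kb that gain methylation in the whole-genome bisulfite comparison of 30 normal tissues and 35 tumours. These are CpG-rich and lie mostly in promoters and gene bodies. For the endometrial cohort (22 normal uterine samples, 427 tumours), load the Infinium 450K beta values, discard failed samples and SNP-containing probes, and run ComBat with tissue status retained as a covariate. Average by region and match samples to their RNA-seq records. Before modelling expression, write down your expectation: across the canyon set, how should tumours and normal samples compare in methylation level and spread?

Canyons are nearly unmethylated in normal tissue, so normal beta values should sit close to the floor. These regions were chosen for gaining methylation in cancer, and the gain varies with tumour subtype and purity. The 450K array samples only a fraction of CpGs, but it covers CpG-rich promoters and genic islands well, and neighbouring CpGs tend to move together, so regional averages should capture the change. Retaining tissue status in ComBat protects that contrast during batch correction.

Expect normal samples to be low and tightly clustered, and tumours to be higher on average and much more widely spread, ranging from near normal to strongly methylated, although not every canyon will gain in endometrial cancer.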